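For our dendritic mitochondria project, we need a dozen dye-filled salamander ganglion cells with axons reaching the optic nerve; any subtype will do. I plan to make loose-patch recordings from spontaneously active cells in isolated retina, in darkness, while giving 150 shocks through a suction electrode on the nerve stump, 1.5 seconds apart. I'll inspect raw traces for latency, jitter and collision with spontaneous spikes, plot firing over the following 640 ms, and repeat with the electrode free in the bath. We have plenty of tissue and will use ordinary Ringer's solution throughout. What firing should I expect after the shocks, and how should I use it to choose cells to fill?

You should first see a single antidromic spike after each effective shock in a cell whose axon reaches the stump. Assuming a few millimetres of largely unmyelinated axon conducting at a few tenths of a metre per second, it should arrive in roughly 5 to 20 ms, usually clear of the artefact and with jitter well below a millisecond.

Later firing need not return straight to baseline. You are activating many ganglion cells together, and their gap junctions with one another and with amacrine cells can spread excitation and recruit inhibition. You may therefore see brief extra firing, a dip lasting tens to hundreds of milliseconds, or little change. Because a cell with a severed axon can receive these effects from its neighbours, the 640 ms plot cannot establish continuity. Lingering modulation is unlikely to block an antidromic spike, and 1.5 seconds far exceeds axonal refractoriness. Your free-electrode control checks for stimulation through the bath.

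A coupled neighbour could also drive a fairly punctual spike, which makes collision your decisive test. A spontaneous spike leaving the soma within about one conduction time before the shock, or before the evoked spike is due, should abolish that response. For a 10 ms latency, the window is roughly 20 ms. A cell firing at 1 Hz would give you about three such trials in 150 shocks, and one at 5 Hz about fifteen, whereas one at 0.1 Hz would usually give none. Quiet cells may thus remain unclassified, but each run takes under four minutes, tissue is plentiful and any subtype will do, so you can simply pass over them.

Go ahead as planned, filling cells whose early spike follows reliably at fixed latency, fails on collision trials and disappears with the electrode free in the bath, whatever their later firing does. There is very little risk that such a cell lacks an axon reaching the nerve.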